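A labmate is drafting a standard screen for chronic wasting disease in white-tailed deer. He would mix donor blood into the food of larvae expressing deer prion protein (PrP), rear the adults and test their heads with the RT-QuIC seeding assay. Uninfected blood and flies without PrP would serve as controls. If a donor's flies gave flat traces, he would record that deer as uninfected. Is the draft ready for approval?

The draft needs a different readout, because infected donors would pass. In these flies, infected white-tailed deer blood brings on faster climbing decline and earlier death while head RT-QuIC stays negative.

He should measure climbing repeatedly over several weeks and record deaths. A decline steeper than with uninfected blood, seen only in PrP flies, is presumptively positive however flat the traces are. Shorter survival strengthens it. How often such calls are wrong has yet to be pinned down, so approve the draft once it uses this readout and confirms positives by immunohistochemistry on donor lymphoid tissue or brainstem.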